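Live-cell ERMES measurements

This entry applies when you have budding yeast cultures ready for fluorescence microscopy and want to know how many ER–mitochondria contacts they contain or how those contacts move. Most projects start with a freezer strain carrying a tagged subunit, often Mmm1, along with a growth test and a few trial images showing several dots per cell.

1. **Choose endogenous, C-terminally tagged Mdm12 or Mdm34.** Tagging ER-anchored Mmm1 this way leaves about a quarter of cells with dots lacking both a nearby mitochondrion and detectable partners. Growth and mean counts can still look fine.

2. **Include a matrix marker, and section whole cells every 0.2–0.3 µm.** A dot alone cannot show that a mitochondrion is present.

3. **Score overlap or adjacency within slices.** ERMES lies outside the matrix, and projections hide gaps in depth.

4. **Verify every Mmm1 dot if you cannot switch.** Require mitochondrial association and ideally a second subunit, because bright or stable dots are not necessarily contacts. Record the fractions of dots discarded and cells affected, since little is known about strain differences. Call single-channel results "Mmm1 foci".

5. **Keep checking association during movies.** To avoid scoring chance encounters or noise, require one minute for new dots, and one minute per state, within one plane, for splits and mergers.

6. **Investigate glucose counts well below five or six.** Check mitochondrial shape, brightness and protein abundance, because the same material may occupy fewer dots.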